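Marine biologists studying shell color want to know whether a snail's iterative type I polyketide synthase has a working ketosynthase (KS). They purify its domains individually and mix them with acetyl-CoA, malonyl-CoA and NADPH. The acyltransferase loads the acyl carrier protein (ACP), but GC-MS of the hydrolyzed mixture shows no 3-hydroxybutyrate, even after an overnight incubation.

1. Does this show that the KS is inactive?

No. A carrier removed from its synthase can load well without supporting condensation.

2. What belonged in the first assay?

They needed a parallel reaction with equally concentrated *E. coli* holo-ACP, plus checks of loading, KS priming and KS dependence. This naturally separate carrier can succeed where optimization fails, although that is unproven for snails.

3. What if neither carrier yields product?

The question stays open. They should check the ketoreductase and test the whole synthase, because the isolated KS may itself be deficient.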